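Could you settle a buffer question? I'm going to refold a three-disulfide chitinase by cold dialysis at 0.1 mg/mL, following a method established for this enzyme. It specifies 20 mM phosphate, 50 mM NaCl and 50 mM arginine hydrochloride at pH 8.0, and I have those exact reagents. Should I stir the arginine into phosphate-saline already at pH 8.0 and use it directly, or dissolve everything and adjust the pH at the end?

Most people would first ask whether the protein is too concentrated, but 0.1 mg/mL is comfortably dilute. Your options differ in whether you correct the solution after the additive is in. That can be costly when an ingredient moves conditions in a helpful direction and the correction moves them back.

Arginine free base can do this. It takes such a buffer to about pH 10–10.5, which probably helps prevent aggregation, so with that reagent one compares untitrated and titrated portions. Your method and your bottle, however, both say hydrochloride. That salt produces no alkaline rise, so the method cannot be relying on one, and titration has none to remove.

Take your second option. Dissolve everything in most of the water, adjust to pH 8.0, make up to volume and chill. This takes care of any small drift from the added salt, and you can dialyse as usual.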